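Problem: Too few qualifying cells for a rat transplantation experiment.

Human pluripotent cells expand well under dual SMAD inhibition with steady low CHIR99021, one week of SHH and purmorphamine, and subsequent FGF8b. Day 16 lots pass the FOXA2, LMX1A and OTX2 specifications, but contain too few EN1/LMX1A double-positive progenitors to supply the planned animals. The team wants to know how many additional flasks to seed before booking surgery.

Possible cause: Purmorphamine was removed too soon. The three passing markers become widespread even when Hedgehog exposure is too brief for robust EN1. Seeding more flasks would reproduce the same poor composition.

Action: Before scaling up, run the current schedule beside one that maintains 2 µM purmorphamine from day 1 to day 16. Alter nothing else, harvest together, and repeat for a minimum of three lots. Stain and score EN1/LMX1A double-positive cells against all nuclei. Keep the schedule that scores consistently higher with FOXA2 intact. Exclude hindbrain drift by confirming OTX2 co-expression and low GBX2 and KROX20. If EN1 remains scarce, examine CHIR and FGF8b separately.

Then calculate flasks as the required number of double-positive cells divided by the product of viable cells per flask and the new double-positive fraction, allowing extra for handling losses.

Limits: The benefit has little independent confirmation and may be small where an early WNT boost already gives high EN1. Longer exposure has not itself been shown to improve grafts, so assess their outcome directly.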